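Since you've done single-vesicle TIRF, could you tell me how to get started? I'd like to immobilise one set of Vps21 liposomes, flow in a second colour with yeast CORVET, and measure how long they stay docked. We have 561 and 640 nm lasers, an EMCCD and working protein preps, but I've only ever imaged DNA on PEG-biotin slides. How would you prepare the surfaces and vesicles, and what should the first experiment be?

Your PEG-biotin slides should work, so start by testing whether docking depends on both CORVET and Vps21.

- Make both vesicle sets from (mol%) 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, plus 18 soy PI, 10 long-chain PI3P, 8 ergosterol and 1 diacylglycerol, with dilinoleoyl PC as the balance. CORVET tethers poorly with the customary 1 to 2% PI3P, palmitoyl-oleoyl lipids or plain PC/PE.
- Extrude 100 nm vesicles, with 0.5% DiD and 0.2% biotin-PE in the surface set, and 0.5% DiI without biotin in the other. Load both with prenylated Vps21 and GTP, at roughly one Rab per 2,000 lipids.
- Coat with 0.2 mg/ml NeutrAvidin, wash and block with 1 mg/ml BSA. Add DiD vesicles, starting near 1 µM lipid, until you have a few hundred separate spots per field.
- Use HEPES with 150 mM NaCl, 1 mM MgCl2, Trolox and an oxygen scavenger. Avoid detergent and air bubbles, which destroy vesicles.
- Incubate with 20 nM CORVET for five minutes, then add DiI vesicles at 1 to 5 µM lipid, keeping CORVET present.
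- Map the surface vesicles at 640 nm, then record at 561 nm, at five frames per second for five minutes.

Count colocalised arrivals against lanes lacking CORVET, Vps21 or surface vesicles. If vesicles stick to empty surface, repeat the PEGylation. If nothing docks, try 100 nM CORVET and one Rab per 1,000 lipids, and confirm tethering in bulk.

For dwell times, use survival curves, treating vesicles still docked at the end as censored, and measure bleaching on immobilised DiI vesicles. If most outlast the movie, switch to one frame every few seconds.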